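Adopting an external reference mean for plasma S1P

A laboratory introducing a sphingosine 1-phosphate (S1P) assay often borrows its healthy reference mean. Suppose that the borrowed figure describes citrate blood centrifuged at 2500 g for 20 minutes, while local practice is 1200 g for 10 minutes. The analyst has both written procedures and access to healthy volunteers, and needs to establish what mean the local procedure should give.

Classify both preparations by residual platelet count, and then measure a conversion factor in split samples. Ranking them by force alone can predict the wrong direction, because S1P may fall and then rise as centrifugation intensifies. Around 300 g, plasma stays rich in platelets and reads much higher. Ten minutes at 1000–2000 g gives the lowest values if most platelets are removed. Twenty minutes at 2000 g or more can lift values slightly again. Release from compressed erythrocytes is a possible but unproven explanation.

1. Spin blood immediately at the fixed local setting and count platelets. This count matters most, since clearance differs between laboratories for unknown reasons. Obtain counts for the reference procedure too.
2. If many platelets remain locally, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing.
3. Once both preparations are confirmed to be platelet-poor, expect the local mean to be somewhat lower. A multiplier of 0.9 is only a provisional guess.
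4. Divide each volunteer's fresh blood between the procedures. Calculate exp(mean(ln(local/reference))) with a confidence interval, and multiply the borrowed mean by it.
5. Confirm that both datasets treat the nominal 10% citrate dilution alike.
6. Where possible, correlate S1P with its carrier, apolipoprotein M. A Spearman coefficient near 0.6 is typical in health, while high S1P with weak correlation suggests platelets or clotting. Sepsis and kidney disease can also weaken the correlation, and it will not reveal the rise from hard spinning.

For LC-MS/MS after methanol precipitation, use co-eluting deuterated S1P as the internal standard and prepare calibrators in fatty-acid-free albumin. Do not apply the result to serum, where clotting roughly doubles S1P.

Evidence for the rise is limited and varies between laboratories, so let the local pairs decide. Repeat the check for other anticoagulants, delayed processing or abnormal blood counts.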